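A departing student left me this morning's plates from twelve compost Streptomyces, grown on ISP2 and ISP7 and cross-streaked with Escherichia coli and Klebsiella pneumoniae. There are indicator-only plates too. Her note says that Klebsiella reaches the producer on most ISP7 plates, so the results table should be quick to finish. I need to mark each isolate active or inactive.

Reaching the producer doesn't settle it. Klebsiella can grow beside an active Streptomyces on ISP7 yet be inhibited farther along, so a 0 mm gap could hide a hit. I'll first confirm that the indicator-only streaks are even throughout, and repeat with evenly swabbed inoculum if they aren't. Then I'll follow every test streak to its tip against its matching control, recording where thin or empty stretches begin and end. Isolates with distant inhibition remain candidates for retesting. I'll write "inactive under these conditions" only where the full length looks like the control.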